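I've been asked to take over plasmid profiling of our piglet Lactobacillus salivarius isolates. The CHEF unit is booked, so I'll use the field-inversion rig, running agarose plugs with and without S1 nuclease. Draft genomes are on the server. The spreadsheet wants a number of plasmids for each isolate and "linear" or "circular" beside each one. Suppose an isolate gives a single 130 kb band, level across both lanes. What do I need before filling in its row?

I'm tempted to type "one, linear", but that band supports neither word. In this species, one plasmid can enter the gel untreated while a circle of similar size waits in the well. S1 opens the circle and the two run together. Swapping rigs gives me no grounds to dismiss that. Some circles also band without S1, so shape needs its own test.

First I need candidates. I'll go through the unplaced contigs, starting with those carrying replication genes. For each suspected circle, I'll run PCR outward from the contig ends and sequence the junction. I won't drop a candidate for having the wrong length, since an apparently linear plasmid can assemble about a quarter short of its gel size.

Next I'll make a unique Southern probe for each replicon and check that none cross-hybridizes. One replication gene probe could miss an unrelated plasmid.

Then comes the step that decides the count. I'll load equal amounts of untreated and S1-treated plug DNA beside lambda concatemers and blot both lanes with the wells still attached. I must remember not to trim the top of the gel. If a probe's signal moves from the well onto another plasmid's band after S1, I count both. If it marks the band in both lanes, I count that replicon and leave its shape blank. Brightness is no shortcut, as a stronger band could be more of the same plasmid and an unchanged one could still hold two.

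For shape, I'll pick an enzyme that cuts the plasmid once, far from any putative ends. A washed, buffer-equilibrated 2 × 2 mm plug slice gets 20 units in 250 μl of buffer overnight. One full-length fragment means a circle. Two shorter ones mean linear, though my probe may see only one.

I'll enter an exact number once assembly and blots account for the same replicons. Until then, the row will read "at least one plasmid of approximately 130 kb, possibly linear; a co-migrating plasmid cannot be excluded."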